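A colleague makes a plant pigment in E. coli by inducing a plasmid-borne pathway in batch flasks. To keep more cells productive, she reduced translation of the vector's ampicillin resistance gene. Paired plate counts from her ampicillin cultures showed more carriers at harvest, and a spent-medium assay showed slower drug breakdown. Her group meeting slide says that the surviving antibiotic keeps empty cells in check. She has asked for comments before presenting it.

The slide names a cause that these flasks cannot identify. Making less β-lactamase preserves ampicillin, but it also spares carriers some protein synthesis and export. That saving should not be dismissed just because the pigment pathway looks far more expensive.

She should grow each vector with and without ampicillin, splitting every condition into induced and uninduced flasks. At induction, every few hours, and the next morning, she should divide the count on ampicillin agar by the count on plain agar. The selective plates must kill the empty host while allowing weakly resistant carriers to form colonies.

The deciding quantity is the modified vector's retention minus the parent's. If that advantage narrows in drug-free broth, selection contributes. If it holds, selection is not the explanation, and reduced burden is likely, though inferred. Measuring when the medium stops inhibiting the host provides a cross-check.

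Induced T7 cultures can keep the whole advantage without ampicillin, but her pigment system needs its own test. For now, the slide should list two findings and label burden as the leading hypothesis.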